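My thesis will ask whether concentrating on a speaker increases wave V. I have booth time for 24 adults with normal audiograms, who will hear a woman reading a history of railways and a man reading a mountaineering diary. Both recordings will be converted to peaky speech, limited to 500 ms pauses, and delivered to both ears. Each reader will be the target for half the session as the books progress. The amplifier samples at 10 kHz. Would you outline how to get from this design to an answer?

The cortex responds strongly when a talker pauses for even half a second, and the response depends on whether that talker is attended. Deconvolution spreads this activity into a gradual shift that begins well ahead of zero lag and runs on through wave V. Left in your data, it could look like exactly the effect your thesis is seeking.

Start by changing the schedule. Letting the books run on puts different passages in the two conditions, and sharing a narrator does not guarantee equal responses. Use half as much material and present it twice, once with each reader as the target. Counterbalance which comes first.

After recording, filter the uncut EEG causally at 30–2000 Hz with a first-order Butterworth design. Epoch it, and then correct for clock drift.

Next comes the most important processing step. Detect silences of more than 490 ms in the woman's audio and in the man's audio separately, since the mixture would hide most of them. Wherever either has one, zero the EEG without closing up the gap. Both readers' responses must come from this identical masked signal.

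For each reader, sum simulated auditory nerve firing rates across characteristic frequencies and resample them to match the EEG. Calling that regressor's spectrum X and the masked EEG's spectrum Y, compute the following for each attention condition:

TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)].

The sum and mean run over trials, and b is each trial's inverse EEG variance, normalized to total one. Shift the waveform later by the model's latency, using 2.75 ms if that matches your model.

Overlay the conditions and confirm that they agree before zero lag. Then apply a 500 Hz zero-phase low-pass filter and extract the largest value at 4–9 ms.

Expect no detectable change in wave V, although cortical responses will differ. With both voices in both ears, the evidence against an enlargement is moderate, so preregister a Bayes factor for this comparison and treat a supported null as an answer.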